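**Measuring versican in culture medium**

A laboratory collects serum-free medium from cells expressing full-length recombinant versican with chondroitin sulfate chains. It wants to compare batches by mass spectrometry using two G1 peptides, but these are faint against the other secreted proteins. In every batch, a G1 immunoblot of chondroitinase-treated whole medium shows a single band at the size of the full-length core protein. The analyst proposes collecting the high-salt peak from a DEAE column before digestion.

High-salt DEAE fractions select molecules bearing glycosaminoglycans. This weakens G1 signals in proteolytically remodelled tissue, where much of the domain has been cut from the chain-bearing region and elutes early. Here, the blot of whole medium places all detectable G1 on full-length versican. The domain will travel with the chains, so the proposed enrichment is appropriate.

The procedure is as follows.

1. Clarify equal volumes of medium and keep them cold, with protease inhibitors.
2. Dialyse against buffer containing 150 mM NaCl at pH 7.5. Retain a little input for the routine recovery check.
3. Load the DEAE column, wash with the same buffer, and apply a salt gradient.
4. Follow protein by absorbance at 280 nm and glycosaminoglycans with dimethylmethylene blue. Pool the late, glycosaminoglycan-rich peak, expected at roughly 650–900 mM NaCl, letting the measured profile set its edges.
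5. Desalt, deglycosylate and digest with trypsin, treating every batch alike.
6. Measure the two G1 peptides against labelled standards. Account for the portion of each pool injected, and express the results per volume of starting medium.
7. On the first run, inject equal peptide amounts of input and pool to establish the gain.

With comparable instrument response, that gain is about f/p, where f is the fraction of versican recovered and p is the fraction of total protein recovered. If, for example, the pool held 80% of the versican and 20% of the protein, the peptides would be about four times stronger. The actual value depends on what else in the medium binds the resin.

The analyst can therefore keep both G1 peptides and compare batches using the high-salt pool as planned.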